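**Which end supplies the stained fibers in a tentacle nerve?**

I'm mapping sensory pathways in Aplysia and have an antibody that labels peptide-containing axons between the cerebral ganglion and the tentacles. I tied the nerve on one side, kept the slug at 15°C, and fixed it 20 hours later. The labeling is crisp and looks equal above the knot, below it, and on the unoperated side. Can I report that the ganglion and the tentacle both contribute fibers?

**Best answer:** The 20 hours is what catches my eye. That soon, disconnected axons can still be full of peptide, so you could get this picture even if every cell body sat at one end. Transport calculations promise an overnight pileup, but you may never see one. Watch for the orphaned stretch to lose its label, which probably depends on slower degeneration.

Redo it with a knot tight enough to effectively sever the nerve, and **fix at 72 hours**. Don't settle for two days, when changes can be hit or miss. The three-day figure comes from limited work on the esophageal nerve, so add a later group, say five days, if you can spare the animals.

Stain both nerves together and check each stretch against the unoperated one. Weakening between knot and ganglion means mostly peripheral cell bodies. Weakening toward the tentacle points to central ones. The attached stretch may simply look normal, and no change anywhere remains inconclusive.

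Then confirm with biocytin backfills toward the suspected source, plus your antibody. Do several, since small cells often fail to fill.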